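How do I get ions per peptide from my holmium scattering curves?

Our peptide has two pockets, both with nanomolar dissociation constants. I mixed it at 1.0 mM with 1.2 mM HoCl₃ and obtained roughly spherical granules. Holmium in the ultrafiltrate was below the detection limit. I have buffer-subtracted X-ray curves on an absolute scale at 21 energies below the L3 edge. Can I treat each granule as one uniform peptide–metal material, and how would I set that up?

Best answer: Yes, you can. That treatment fails when granules form in excess lanthanide salt, since accumulated salt is then counted as bound metal and needs its own phase in the model. You supplied 1.2 mM holmium to 2.0 mM of tight sites, and your ultrafiltrate shows none left over. There is no surplus to accumulate, so use the ordinary fit.

First, separate the curves. With holmium's anomalous corrections f′ and f″ at each energy, solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R at every q. The resulting nonresonant, cross and resonant terms should satisfy I_R ≥ I_C²/I_S.

Second, describe the granules as spheres with a lognormal size distribution. The complex peptide·Hoₓ occupies a volume fraction φ, and water fills the rest.

Third, write the number density of the complex as n = φdN_A/M, where d is its mass density and M its formula mass. Express n per cubic ångström. If one formula has Z electrons, the contrast is Δρ = nZ − 0.334φ and the holmium density is xn.

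Fourth, fit I_S = Δρ²P, I_C = Δρ(xn)P and I_R = (xn)²P with shared parameters. In P = rₑ²N⟨V²F²⟩, rₑ is the classical electron radius, N the particle concentration, V the sphere volume and F its normalized amplitude. Refine x, N, d, φ, the mean radius and the spread.

Fifth, step through values of x, refit the rest and plot chi-squared. Keep d and φ realistic, because d trades off against x and φ against N. Report x along with those limits.

Finally, check the metal balance. The product of x and the aggregated peptide concentration cannot exceed 1.2 mM, so if everything aggregated, expect x near 1.2. For independent confirmation, wash and redisperse a pellet, then measure its holmium by ICP-OES and its peptide by ultraviolet absorbance.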